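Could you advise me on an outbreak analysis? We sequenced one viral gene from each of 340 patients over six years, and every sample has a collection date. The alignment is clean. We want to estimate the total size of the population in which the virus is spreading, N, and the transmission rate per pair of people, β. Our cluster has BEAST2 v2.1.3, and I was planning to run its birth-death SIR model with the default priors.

That standard run tends to put N about fivefold too high and β about tenfold too low, even when chains converge. Keep it for removal and sampling rates, where it is the better tool, and cross-check N and β by approximate Bayesian computation:

1. Build, root and date a bifurcating maximum-likelihood tree.
2. Simulate ten trees per parameter proposal, randomly pruned to 340 tips. Ladderize all trees and divide each one's branch lengths by their mean.
3. Obtain similarity K by summing Δ = 0.35·exp(−d²/2)(1 + Δleft)(1 + Δright) over all between-tree pairs of internal nodes. Here d² sums squared differences in child branch lengths. Tips and mismatched child configurations score zero.
4. Average K(A,B)/√[K(A,A)K(B,B)] across simulations to get k.
5. Using uniform priors and symmetric proposals, run 10,000 steps, accepting with probability min(1, exp[2(k_new − k_old)/τ]), where τ = 0.01 + 0.01·exp(−0.0025t) at step t.

Evidence for this bias is limited and varies between labs, so test both pipelines on simulated alignments resembling yours.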